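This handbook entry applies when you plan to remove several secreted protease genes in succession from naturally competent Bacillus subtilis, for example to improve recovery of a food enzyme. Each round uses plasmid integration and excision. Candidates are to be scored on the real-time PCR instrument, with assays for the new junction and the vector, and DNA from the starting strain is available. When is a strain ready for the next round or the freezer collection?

A strain is ready when each deleted gene is shown to be absent from its whole genome. A clone can carry the intended junction, lose the vector and still hold a copy elsewhere. This is known only from a passing observation with pMAD in strain 1A700, and its cause and frequency are unknown. We check by default because it is cheap, without presuming that older stocks are faulty.

1. Purify candidates to single colonies and confirm the junction. Purification matters because leftover parental cells would give a gene signal later.
2. Run the vector assay. This establishes loss of the backbone, which is a separate question from loss of the gene.
3. As the first test for a remaining copy, run PCR with both primers entirely inside the deleted sequence. This is the key step, because amplification no longer depends on the gene's location. Avoid sequence shared with other protease genes, which could also amplify.
4. Include starting-strain DNA, a no-template well and an unrelated locus for each candidate. These show, respectively, that the assay works, that the reagents are clean and that the sample can be amplified.
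5. Restreak positive candidates and retest freshly prepared DNA. A signal that vanishes points to a mixture or contamination. Discard clones whose signal persists.
6. If every candidate stays positive, sequence the product and then the genome. The signal alone cannot distinguish cross-priming from duplication, or reveal selection to keep the gene.
7. Reconfirm every deletion in the final strain, since that is the strain people will use.

You may omit the internal assay if deep genome sequencing or a controlled Southern blot with an internal probe already shows absence in that clone. Otherwise, advance or deposit it only with correct junctions, no vector and negative internal assays backed by working controls.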